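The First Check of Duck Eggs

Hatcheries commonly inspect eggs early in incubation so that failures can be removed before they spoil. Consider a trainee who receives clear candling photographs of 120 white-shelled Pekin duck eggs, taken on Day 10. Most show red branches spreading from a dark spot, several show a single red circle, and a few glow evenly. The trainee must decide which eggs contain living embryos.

Read these eggs by their blood vessels. A branching network indicates life, a ring without a network indicates early death, and an even glow indicates infertility or very early loss. This reading becomes unreliable in photographs of pigmented or spotted shells, which can conceal vessels and make healthy embryos seem dead. There, the sharpness of the air-cell margin is a better guide. White duck shells, however, show vessels plainly by Day 10, so their absence is meaningful. The trainee should keep the veined eggs and confirm the others at the lamp before removing them.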